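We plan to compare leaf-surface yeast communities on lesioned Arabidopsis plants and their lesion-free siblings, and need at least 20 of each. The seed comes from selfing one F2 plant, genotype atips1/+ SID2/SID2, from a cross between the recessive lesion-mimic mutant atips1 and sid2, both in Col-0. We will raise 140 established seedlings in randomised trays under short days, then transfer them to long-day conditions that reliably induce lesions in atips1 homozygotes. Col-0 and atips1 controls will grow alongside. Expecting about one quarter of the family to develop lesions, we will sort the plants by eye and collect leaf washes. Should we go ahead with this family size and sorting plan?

Let's begin with the cross. The parent is heterozygous for atips1 and homozygous for functional SID2, so a quarter of its progeny should be atips1 homozygotes and none can inherit sid2. Suppression of lesions through loss of salicylic acid synthesis therefore cannot shrink our lesioned class. Both original lines are Col-0, so we also have little reason to expect segregating accession modifiers.

With 140 plants, we expect 35 lesioned and 105 lesion-free. The binomial standard deviation is the square root of 140 × 0.25 × 0.75, or about five plants. Our minimum of 20 lies roughly three standard deviations below the expectation, giving about a one-in-a-thousand chance of falling short. Could poorer establishment of the mutants use up that margin? We are counting established seedlings, so general germination losses are already covered, and short days keep lesions from developing early. Even if selective losses reduced the homozygotes to one fifth, we would expect 28 and reach our target more than 95% of the time.

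Next comes sorting by eye. The long-day treatment reliably induces lesions, and the parallel controls will show us both that induction worked and what ordinary leaf blemishes look like. About two thirds of the lesion-free plants will be heterozygous, but the mutation is recessive and our comparison is defined by phenotype, so genotyping would add little. Randomised trays keep position and local yeast exposure from tracking lesion status systematically, and visual sorting need not disturb the leaf surfaces before we wash them.

The risk of too few plants or of meaningful misclassification is small. We should go ahead with 140 seedlings and the sorting plan as it stands.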